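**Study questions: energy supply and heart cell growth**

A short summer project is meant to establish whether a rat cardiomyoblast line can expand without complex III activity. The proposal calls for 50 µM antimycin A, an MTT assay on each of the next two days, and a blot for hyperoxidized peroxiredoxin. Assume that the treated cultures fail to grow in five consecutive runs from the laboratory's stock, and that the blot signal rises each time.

**1. Would these results show that complex III inhibition stops growth?**

No. In rat H9c2 cardiomyoblasts, arrest at this dose depends on the antimycin A lot. Some lots suppress DNA synthesis, and others leave proliferation largely intact. Five runs from one stock cannot reveal that difference. The blot does not close the gap, because arresting and tolerated lots raise peroxiredoxin hyperoxidation to a similar degree.

**2. How should the experiment be laid out?**

The essential change is to test several lots from different suppliers side by side in one serum batch. Plate 5 × 10^4 cells per well in 12-well plates, using DMEM with 10% fetal bovine serum, and record a baseline 24 hours later. Assign four wells to DMSO, four to 10 µM rotenone as an arrest control, and four to each lot at 50 µM.

Measure MTT after 24 and 48 hours. Because metabolism and cell mass contribute to that signal, also set up parallel wells for DAPI nuclear counts and for a 10 µM BrdU pulse during the last 30 minutes. Any assessment of death should include Annexin V/7-AAD, as even tolerated material kills some cells. Keep each lot's results apart.

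**3. What should the student do if the laboratory's stock arrests the cells but two new lots do not?**

Agreement would have been simpler, though it would still need following up: universal arrest calls for another serum batch and inhibitor, and universal growth calls for confirmation that respiration is blocked. Here the lots split, and the majority is not necessarily right. The old stock might carry an additional activity, or it might inhibit complex III more fully. The student should report all three results as lot-dependent arrest and withhold the attribution to complex III. The first follow-up to try is an oxygen-consumption titration of each lot, together with a growth test using myxothiazol.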